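A protein can carry a biotin-attaching enzyme on its own back and still make only a faint band on a blot for biotin. BioID, which finds neighbouring proteins by this marking, can therefore miss a real neighbour that accepts the mark poorly, possibly for want of exposed lysines.

Protein from endotoxin-free bacteria can pass a test on cells that report only through the endotoxin receptor, yet activate human immune cells. The culprits are probably bacterial lipoproteins, which use another receptor.

Both tests attach a condition to the property being sought, and whatever fails that condition is scored as absent.

**Exercise**

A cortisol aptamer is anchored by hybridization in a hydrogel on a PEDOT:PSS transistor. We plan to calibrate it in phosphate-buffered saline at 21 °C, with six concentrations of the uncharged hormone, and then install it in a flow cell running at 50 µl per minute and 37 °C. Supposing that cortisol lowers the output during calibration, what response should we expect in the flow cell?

**Solution**

This measurement has an attached condition too. Binding corresponds to being a neighbour or an immune stimulant, and reshaping the charged DNA layer corresponds to accepting biotin or triggering the chosen receptor. Compaction probably lowers the output, while an aptamer already in its binding shape gives nothing. A flat trace could thus be misread as no cortisol.

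The analogies don't predict a further fact: temperature can reverse this signal as well as erase it, probably by altering the unbound fold so that binding extends the layer. The flow cell could show a fall, a rise or nothing, and a fresh baseline won't help.

Titrate at 18, 21, 25, 30, 35 and 37 °C, allowing 15 minutes per addition, with triplicates and a nonbinding strand. Fit the signed change to S = Smax·c/(K + c), where c is concentration. If 37 °C gives a reproducible response, use only that temperature's parameters. If it is silent, choose another aptamer.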